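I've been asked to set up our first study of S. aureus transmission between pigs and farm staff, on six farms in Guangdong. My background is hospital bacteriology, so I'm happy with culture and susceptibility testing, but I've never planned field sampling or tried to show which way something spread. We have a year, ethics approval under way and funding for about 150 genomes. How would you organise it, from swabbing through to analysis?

I'd sample the same farms repeatedly, because timing is your best evidence of direction. Allow two months for permissions and a pilot, six for three visits per farm, and four for sequencing and analysis.

At each visit, take nasal swabs from all consenting staff, about 20 pigs across ages and pens, and a few dust samples. Swab staff before work, ideally after days off, since contamination can mimic carriage. Record duties, pig movements, antibiotics and hospital contact. New employees are especially informative. Agree access early, as African swine fever controls may mean farm vets must swab for you.

Transport swabs chilled, enrich in 6.5% salt broth, and plate on both S. aureus and MRSA chromogenic agars so you retain MSSA. Confirm the species and freeze three to five colonies per positive. Expect ST9 as well as ST398.

Use spa typing to choose about 110 genomes across farms, hosts and visits, reserving 40 for extra colonies from suspected transmissions. Sequence to at least 50x, then run Snippy, Gubbins and IQ-TREE within each lineage, ideally with a bioinformatician involved from the start. For ST398, add published Chinese animal and patient genomes alongside international references. China has an animal-adapted clade that standard SNP typing calls human, so that label in a pig doesn't show spread from staff.

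Distances under roughly 15 to 25 SNPs suggest a link. A newly positive worker whose isolates nest within earlier pig diversity supports spread from pigs. Where that pattern is absent, report sharing with direction unresolved.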